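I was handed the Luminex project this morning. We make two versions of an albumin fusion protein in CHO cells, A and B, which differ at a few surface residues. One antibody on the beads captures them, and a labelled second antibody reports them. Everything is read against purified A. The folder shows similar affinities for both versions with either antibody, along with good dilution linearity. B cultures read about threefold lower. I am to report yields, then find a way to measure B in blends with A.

Beads or wells, this is still a sandwich, and nothing in the folder tests detection of B after capture. Being held might reshape its detection site, or glycans might limit access. I can't assume either mechanism, but a fixed difference in response could produce the whole gap and still dilute linearly. My priority is therefore a B standard.

1. I'll purify some A and B from the same CHO process as the samples and quantify each by A280.
2. I'll run both dilution series on one plate in blank conditioned medium, fit four-parameter logistic curves, and check that they are parallel.
3. At each dilution I'll calculate r = apparent concentration on the A curve / known concentration. Reading A against B should reverse any error.
4. I'll report each version against itself, keeping the shared curve only if r is within our tolerance of one. Old B readings can be divided by r only if it holds steady across dilutions.
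5. I'll test known additions at about five levels over several days, aiming for 80–120% recovery.

If purification stalls, I'll compare the cultures by stained-gel densitometry. Nobody should enlarge the B cultures unless the shortfall survives.

The blends also need specificity. If we have no B-specific antibody, I'll capture both versions, mask A with an unlabelled antibody, wash, and add a labelled detector that recognizes both. The blocker has to stay on A, fall off B quickly, and compete with the detector. Some detectors escape blocking, so I'll screen the complete capture, antigen, blocker and detector sequence by biolayer interferometry.

Back on the beads, I'll titrate the blocker until A alone reads blank, then confirm B recovery against the B standard at several mixing ratios. If none of our antibodies distinguishes the two, masking cannot work, and I'll need to say so early.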